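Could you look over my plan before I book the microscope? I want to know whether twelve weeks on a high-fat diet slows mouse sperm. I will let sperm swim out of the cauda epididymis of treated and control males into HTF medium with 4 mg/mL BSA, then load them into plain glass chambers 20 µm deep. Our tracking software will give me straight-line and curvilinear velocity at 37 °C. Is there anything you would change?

Your usual slides suit this experiment. The time to worry about the glass is when mouse sperm are ejaculated and recovered from the uterus. Most of those cells stick by their heads when fresh, despite BSA, and counting them drags down mean straight-line velocity. That work calls for agarose-coated slides and coverslips, checked on a fresh sample. Both of your groups come straight from the cauda, and few epididymal sperm stick to glass in medium containing BSA.

Put your effort into handling the two diet groups alike. Use one batch of medium, allow the same swim-out time, and dilute to similar concentrations so that tracks seldom cross. Warm the chambers, let any drift settle, and record several fields per male with fixed software settings. Alternate treated and control animals through each session, and note the fraction of attached cells alongside the speeds. Calculate a mean for each male, since the mouse is your unit of replication.

Book the microscope and run the comparison on plain glass as planned.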